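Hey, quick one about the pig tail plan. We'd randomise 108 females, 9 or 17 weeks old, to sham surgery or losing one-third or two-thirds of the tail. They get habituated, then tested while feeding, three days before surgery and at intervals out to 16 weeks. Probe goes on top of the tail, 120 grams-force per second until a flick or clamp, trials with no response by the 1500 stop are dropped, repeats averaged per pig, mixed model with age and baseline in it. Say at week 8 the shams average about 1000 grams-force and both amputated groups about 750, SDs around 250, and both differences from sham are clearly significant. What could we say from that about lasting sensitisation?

You could say that either amputation leaves the tail mechanically sensitised at eight weeks, with thresholds about 25% below sham.

Dropping trials at the stop would matter if many reached it, but 1500 is two SDs above the sham mean and three above the amputated means. You'd lose roughly a few percent of sham trials and fewer of the others, trimming the sham mean by perhaps 15 to 30 grams-force. That slightly narrows a gap of 250 and can't create it. Randomisation and shams cover growth, handling and repeated testing, so the difference is attributable to amputation. Your week 16 readings will tell you whether it persists longer.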